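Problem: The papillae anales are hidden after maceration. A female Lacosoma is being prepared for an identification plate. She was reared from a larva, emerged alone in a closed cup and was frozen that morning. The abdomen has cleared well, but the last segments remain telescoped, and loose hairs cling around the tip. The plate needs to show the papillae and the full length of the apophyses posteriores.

Loose setae in a female mimallonid's terminalia can apparently come from a mate, and extension can push them out of the pouches that hold them. For that reason, a female that may have mated is photographed while retracted, and anything expelled is saved. This female emerged alone and was frozen without meeting a male. The hairs are her own, and ordinary cleaning and extension are the right remedy.

Place the abdomen in a clean dish of water or dilute ethanol and brush away the loose hairs and scales. While the cuticle is soft, steady the front of the abdomen and stroke rearward until the papillae emerge. If the segments resist because tissue remains inside, macerate briefly again and rinse, since pulling may tear the membranes.

Keep any sacs attached to the apophyses intact, because these belong to her anatomy whether or not she has mated. Stain lightly, photograph the extended terminalia from above and below, and store them in glycerol with a label giving the rearing history.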